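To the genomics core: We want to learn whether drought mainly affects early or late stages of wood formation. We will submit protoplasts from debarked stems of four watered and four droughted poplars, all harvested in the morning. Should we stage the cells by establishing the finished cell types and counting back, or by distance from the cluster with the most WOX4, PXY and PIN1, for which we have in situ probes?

Thanks for asking ahead. Under your second scheme, every cell's stage hangs on one marker rule. If another population meets that rule, its behavior is reported as that of the intended cells. In some mouse marrow cultures, for example, precursors carry the markers used to sort dendritic cells, and their appetite for antigen is ascribed to the wrong stage.

Your preparation will lose most cambial initials but retain ray parenchyma, which expresses the same three genes. A drought response in differentiating rays could then be published as a response of the earliest progenitors.

We recommend the first scheme. The marker-rich cluster may be an endpoint, and your probes could wrongly endorse it by labeling rays near the cambium. Evidence from other labs is uneven, so please verify its identity in your material. Send frozen pieces of the same internodes, from which we will microdissect and sequence rays, vessels and fibers in triplicate. We will name clusters where whole-transcriptome correlation agrees with the overlap in upregulated genes, and only then define early and late for your drought comparison.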